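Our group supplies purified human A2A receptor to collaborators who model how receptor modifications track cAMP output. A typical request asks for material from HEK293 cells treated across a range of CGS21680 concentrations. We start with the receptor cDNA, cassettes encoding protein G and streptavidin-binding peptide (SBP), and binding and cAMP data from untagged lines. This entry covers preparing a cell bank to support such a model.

Most people would first tag the long cytoplasmic tail and confirm antagonist binding. With this cassette, affinity stays normal while agonist potency falls around twentyfold, which would distort the model's whole dose axis.

1. Put two protein G domains, a TEV site and SBP ahead of the receptor, and keep its native stop codon. A2A signals normally with this arrangement, although its N-terminus is short and lacks a signal peptide.
2. Pick about three stable clones and measure Kd and Bmax. Pair them with untagged lines of similar expression, because receptor reserve can disguise weak coupling.
3. Record whole CGS21680 cAMP curves in parallel, because the top dose alone can miss a shift.
4. Divide tagged EC50 by untagged EC50. Bank lines with comparable maxima and a ratio near one, using clone-to-clone variation as the yardstick.
5. Measure surface receptor, because purified material also includes an immature intracellular pool.
6. Tell the modellers that these checks validate cAMP signalling only. The modifications themselves need separate confirmation.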